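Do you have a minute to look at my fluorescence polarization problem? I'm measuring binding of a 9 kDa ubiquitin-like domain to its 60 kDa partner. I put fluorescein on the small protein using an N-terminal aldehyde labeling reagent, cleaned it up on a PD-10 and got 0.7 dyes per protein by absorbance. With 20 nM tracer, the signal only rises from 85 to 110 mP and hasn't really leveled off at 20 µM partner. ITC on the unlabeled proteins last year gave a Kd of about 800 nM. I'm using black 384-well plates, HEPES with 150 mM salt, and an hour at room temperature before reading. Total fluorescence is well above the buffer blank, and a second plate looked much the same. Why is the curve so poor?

My best bet is that the dye moves too freely to report binding, leaving mostly nonspecific drift. An 800 nM interaction should be about 96% saturated at 20 µM, so a small window alone can't explain the continued rise.

First, add 100 µM unlabeled domain to tracer plus 5 µM partner, and titrate partner against plain fluorescein. A rise that resists competition or appears with fluorescein alone is nonspecific. Include partner-only blanks at each concentration.

I'd consider these causes, in order:

1. The dye is too mobile. If competition removes little signal, move the label to a single cysteine in a structured region away from the interface, using fluorescein-5-maleimide.

2. Binding really is weaker. If the rise competes away, suspect label interference or partly inactive partner. Repeat the unlabeled ITC with current stocks. Move the label if it reproduces, and make fresh protein if it doesn't.

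3. Free dye is shrinking the window. One PD-10 can leave some, absorbance counts it, and some aldehyde adducts reverse. Check the filtrate from a 3 kDa spin filter for fluorescence, and repurify just before use if needed.

For the next plate, add 0.01% Tween-20 to limit sticking and buffer-match the partner, since glycerol raises polarization. If relabeling doesn't help, use biolayer interferometry or stay with ITC.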